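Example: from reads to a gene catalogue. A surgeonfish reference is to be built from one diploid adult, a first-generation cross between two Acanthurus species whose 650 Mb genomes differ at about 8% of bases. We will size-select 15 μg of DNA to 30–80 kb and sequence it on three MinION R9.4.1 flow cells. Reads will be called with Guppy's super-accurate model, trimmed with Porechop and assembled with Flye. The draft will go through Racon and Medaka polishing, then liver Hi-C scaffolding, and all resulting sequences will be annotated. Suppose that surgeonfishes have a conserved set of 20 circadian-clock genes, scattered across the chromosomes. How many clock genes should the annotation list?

The decisive detail is the 8% divergence between the parental genomes. This fish carries one chromosome set from each species, differing at roughly one base in twelve. Flye tends to collapse haplotypes that differ by around a percent, but 8% exceeds the few percent error of these reads, and reads tens of kilobases long span thousands of distinguishing sites. The two sets will therefore assemble largely separately. Three productive flow cells should give enough coverage for both, producing a draft approaching 1.3 Gb.

Nothing downstream removes the second set. Racon and Medaka correct bases, Hi-C orders and joins contigs, and every sequence is then annotated.

Expect about 40 clock genes, representing two parental copies of each of the 20, with perhaps a few collapsed or fragmented. This would not indicate a gene family expansion. A doubled assembly size and mostly duplicated BUSCO genes would confirm the explanation. To obtain a catalogue of 20, separate the parental sets and annotate each individually, or pair the alleles before counting.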